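Culturing a removed kidney stone is meant to reveal whether it harbours living microbes. Light grinding can give a false negative, probably because the organisms remain inside large fragments and never reach the plate.

Acid extraction can likewise miss a peptide shed by reactor-grown bacteria, probably because it is wrapped in vesicles, while small cultures assay correctly. Each method seems to lose what is enclosed, and may lose unequal amounts from different samples.

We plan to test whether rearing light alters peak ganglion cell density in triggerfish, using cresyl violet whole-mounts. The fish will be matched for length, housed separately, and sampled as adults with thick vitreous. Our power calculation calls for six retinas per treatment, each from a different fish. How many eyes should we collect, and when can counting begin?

The parts match as follows.

| Part | Stone | Reactor | Retina |
|---|---|---|---|
| Target | Microbes | Peptide | Cells |
| Likely obstacle | Fragment | Vesicle | Vitreous |
| Blocked movement | Outward | Outward | Dye inward |

Uneven dissection could therefore depress some peaks, hiding a treatment effect or inventing one. The calculation assumes six usable retinas.

Vitreous can persist along the central meridian and weaken staining. This probably yields broken streaks with peaks two to three times too low, although peripheral counts agree. Collect both eyes, and allow reserve fish because several preparations may fail. Remove the gel without scraping, then schedule a comparison of meridional and peripheral staining, blind to treatment. Replace retinas that are faint over the streak, and count only evenly stained ones.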